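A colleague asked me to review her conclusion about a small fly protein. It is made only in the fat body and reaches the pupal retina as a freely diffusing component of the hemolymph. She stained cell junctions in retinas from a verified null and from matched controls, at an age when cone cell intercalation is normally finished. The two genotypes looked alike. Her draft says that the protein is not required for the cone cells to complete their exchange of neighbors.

Data like these arise as four cone cells shrink one junction, meet at a point, and build a new junction between the other pair. A fixed retina records how far each group got, and a homozygous null shows how far it can get when the whole animal lacks the protein.

That picture can mislead when the protein is an adhesion molecule held on the cells that make it. Competing junctions may respond to relative adhesion, so removing the molecule everywhere can preserve a balance that removing it from selected cells would upset. Such a protein calls for mosaics, scored by which cone cells and surrounding cells are mutant.

Her protein, however, comes from another organ and diffuses freely. A mutant clone in the retina would receive the same supply as the cells beside it, creating no difference between neighbors. The whole-animal null is the right experiment, and I would finish it in the ordinary way.

1. Confirm that both genotypes were staged and raised alike, since a younger retina can look stalled.
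2. Code the images so that the scorer does not know the genotype, and sample equivalent regions of each eye.
3. Classify each group as keeping its old junction, resting at a four-way vertex, completed, or abnormally sorted.
4. For each animal, divide the defective groups by the groups scored.
5. Report the difference between genotypes with a confidence interval, treating animals as the replicates because groups within one eye are not independent.

If the interval excludes a defect large enough to matter, her conclusion stands for these conditions. She should keep the word "complete," because images of the endpoint do not measure speed. She has no need to make retinal clones before writing this up.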